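What never makes it into the data? In today's reading on leaves, it's probably the largest, most convoluted surface cells, which automatic outlining seems to miss or break up. The reported shapes come out smaller and rounder than hand tracing gives, and no constant multiplier repairs them.

In seawater surveys, it's the tiniest microbes. They pass through the collecting membrane, so the catch overrepresents bigger kinds, and the escaping share has to be measured afresh for each batch of water. Both methods quietly choose which members of a population get counted.

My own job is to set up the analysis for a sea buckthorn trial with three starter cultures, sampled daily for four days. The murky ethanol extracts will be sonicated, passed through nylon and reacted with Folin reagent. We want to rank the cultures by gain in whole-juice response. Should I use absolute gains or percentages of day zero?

Either calculation would use only what survives a sorting step, and when the surviving share varies, changes in recovery look like changes in amount. Compounds on the pulp are probably my equivalent of the overlooked cells. Filtering first leaves this juice's readings some 20–30% low, by a margin that shifts between samples. Dividing by day zero won't cancel that, and I could pick the wrong starter.

The repair belongs at the bench: the colour has to develop before the solids come out. Substituting a fast spin would lose at least as much. I'll rewrite the protocol to resuspend, react, filter at 0.22 μm and promptly read at 760 nm, standards and blanks included. Then I can rank the cultures on absolute gains from those readings.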